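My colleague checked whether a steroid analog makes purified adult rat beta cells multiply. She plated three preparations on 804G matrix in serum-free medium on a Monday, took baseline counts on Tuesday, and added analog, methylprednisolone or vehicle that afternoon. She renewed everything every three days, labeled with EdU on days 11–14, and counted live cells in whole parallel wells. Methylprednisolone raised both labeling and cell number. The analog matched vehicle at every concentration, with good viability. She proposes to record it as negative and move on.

Her conclusion is sound. The thing to check before accepting a negative in this assay is how old the culture was at first exposure. Adult rat beta cells kept without serum can lose their proliferative response to glucocorticoids by day 6, with no drop in survival to give it away. A compound first added that late could look inactive whatever its real activity.

Here, plating on Monday and dosing on Tuesday makes this a day 1 start, comfortably within the responsive period. The day 14 finish raises no difficulty, because exposure was continuous and cells treated from early on keep entering the cycle for about two weeks. The methylprednisolone wells confirm that these preparations could respond and that she could detect it. Her counts also agree with her labeling.

There is no reason to spend another isolation comparing start days. She should summarize the results by preparation, express live counts relative to vehicle and baseline, and record no detectable proliferative effect over the concentrations tested. She can then proceed to the next compound.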